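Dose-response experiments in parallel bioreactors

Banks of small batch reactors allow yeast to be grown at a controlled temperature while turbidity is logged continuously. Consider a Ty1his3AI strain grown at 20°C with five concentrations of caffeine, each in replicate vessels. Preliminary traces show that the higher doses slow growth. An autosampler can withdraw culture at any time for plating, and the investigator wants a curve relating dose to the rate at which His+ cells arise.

Program the sampler to respond to cell density, so that every vessel is sampled in mid-exponential phase after equal doublings. A common finishing time would catch different doses in different phases. Since apparent rates may drop about sixfold by early stationary phase, the curve would mix growth effects with mobility effects. Waiting for every trace to plateau is also unsafe, as a treatment effect present during growth can disappear in stationary cultures.

1. Calibrate turbidity against viable counts, and choose a target within the exponential range at every dose, such as 10⁷ cells/mL.
2. Prepare inocula at 30°C. Start independent vessels at about 5,000 cells/mL and run them at 20°C.
3. Compute the required doublings, g = log2(final viable density / initial viable density). Forecast each sampling time as lag + g × doubling time, so that someone is present to plate.
4. When a vessel reaches the target, spread its sample immediately on histidine-free and rich media. Where events are rare, enlarge the culture instead of extending the run.
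5. Express the dilution-corrected counts as His+ cells per viable cell. Present fluctuation estimates as apparent rates, with harvest phase and doublings.

Avoid a recovery culture in drug-free medium. Even at 30°C, where new events are suppressed, the His+ fraction diminishes as divisions accumulate. If recovery is essential, plate the cell number predicted from the earlier frequency, plus three and ten times that number. Measure frequencies before (f0) and after (f1), and obtain retention per doubling from w = (f1/f0)^(1/g). Comparable recoveries should yield about f0 × w^g. Determine this recovery g from colony-forming units, because turbidity includes cells that never divide again.

The loss probably reflects a fitness cost of Ty1 activity, but this is not established, and its size may depend on strain and reporter. Before accepting the curve, verify similar doublings across doses, repeat key doses at another harvest density, and compare w between treated and untreated cultures.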